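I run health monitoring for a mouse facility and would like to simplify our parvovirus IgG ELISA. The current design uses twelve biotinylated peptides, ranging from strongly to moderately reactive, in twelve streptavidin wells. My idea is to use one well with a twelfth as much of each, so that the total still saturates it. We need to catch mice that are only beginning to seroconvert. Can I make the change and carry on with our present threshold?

Choose the peptides again before you change formats. A mouse's signal on a mixture will usually fall short of its signal on its best peptide, plausibly because fewer antibodies can attach by both arms. Your early seroconverters have little signal to spare and can go negative.

Begin with only the strongly reactive peptides, mixed in equimolar amounts to 25 pmol per well altogether. Every moderate peptide you add takes surface away from these.

Even strong mixtures can lose positives, though reports from different laboratories disagree on whether and how much. Select about 15 positive sera, with early seroconverters and single-peptide reactors among them, and add sera from clean mice. Run all of them on the mixture and in separate wells, using the same conjugate, substrate and timing.

Calculate a fresh threshold from the clean sera for each format, at the same specificity, since the mixture may need a higher one. Count the mice it misses. If it loses early seroconverters, narrow the mixture and repeat. Retire the twelve wells once a mixture holds those animals and passes on an independent set.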